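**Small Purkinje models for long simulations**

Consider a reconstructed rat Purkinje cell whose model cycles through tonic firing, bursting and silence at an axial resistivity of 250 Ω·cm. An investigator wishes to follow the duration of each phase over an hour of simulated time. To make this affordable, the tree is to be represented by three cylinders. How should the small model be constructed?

Collapse that conserves axial resistance shortens the tree, and at three dendritic compartments tonic firing disappears. Even with added dendritic load, plain collapse needs about 40. A long, thin, active coupling compartment, together with refitted potassium accumulation, preserves the cycle qualitatively with five compartments in all and runs roughly 50 times faster than the full model.

Keep the soma. Give each cylinder radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using its branches' radii and lengths. Place the coupler between soma and chain, initially 400 µm long and 3 µm in diameter, with dendritic active and passive properties. The coupler and its dendritic neighbor take smooth-dendrite capacitance, and the distal pair take the spiny value.

Let C be original dendritic area over reduced area, coupler included. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, updating it after every resizing.

Tune coupler length against all three phases. Missing tonic firing calls for lengthening, whereas missing bursts call for searching both ways. Next, fit potassium accumulation to the original tonic duration, starting from its rate coefficient divided by C. Adopt the reduction once both models respond alike to sodium-potassium pump block.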